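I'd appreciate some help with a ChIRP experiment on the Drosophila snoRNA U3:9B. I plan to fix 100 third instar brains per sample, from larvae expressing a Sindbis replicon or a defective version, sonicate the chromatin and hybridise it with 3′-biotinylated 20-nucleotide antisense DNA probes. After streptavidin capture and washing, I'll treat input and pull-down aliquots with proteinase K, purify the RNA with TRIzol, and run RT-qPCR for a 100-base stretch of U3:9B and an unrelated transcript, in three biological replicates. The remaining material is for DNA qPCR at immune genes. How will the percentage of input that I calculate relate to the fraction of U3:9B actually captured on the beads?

Your percentage of input should be a fair estimate of the fraction of U3:9B captured, once you correct for the aliquot sizes.

Some DNA probe could survive the TRIzol extraction, so it is reasonable to ask whether it might be amplified and inflate the pull-down signal. To serve as a template, though, it would need to span both primer sites, and a 20-nucleotide probe cannot do that for a 100-base product. The 3′ biotin also blocks extension, so probes cannot prime synthesis or assemble into a longer template. Your signal should therefore come from the captured RNA.

Both aliquots come from the same fixed, sonicated lysate and undergo the same digestion and purification, so fragmentation and processing losses should largely cancel. With efficiency near 100%, calculate percentage of input as 100 × (input fraction ÷ pull-down fraction) × 2^(input Ct − pull-down Ct), where each fraction is the share of the starting sample assayed. Include the split for DNA qPCR in the pull-down fraction. The unrelated transcript will show the nonspecific background.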